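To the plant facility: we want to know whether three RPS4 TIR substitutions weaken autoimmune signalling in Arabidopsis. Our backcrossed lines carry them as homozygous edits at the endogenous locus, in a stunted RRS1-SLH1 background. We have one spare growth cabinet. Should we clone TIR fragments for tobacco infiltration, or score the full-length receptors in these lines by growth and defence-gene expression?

Score your lines. Testing mutants with their activating partner can mislead when surplus protein makes up for weak activity. That may explain why full-length RPS4 overexpressed in tobacco passes some alleles that fail as isolated TIR fragments, and why that assay needs both formats.

Your receptors, however, come from their own locus, with no added copies or strong promoter. There is no imposed surplus, and their behaviour in these plants is exactly what you want to know.

Grow the edited lines beside unedited siblings and healthy wild type, at a temperature that permits stunting. Measure rosettes and defence transcripts. Restored growth with lower defence expression indicates weakened signalling.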